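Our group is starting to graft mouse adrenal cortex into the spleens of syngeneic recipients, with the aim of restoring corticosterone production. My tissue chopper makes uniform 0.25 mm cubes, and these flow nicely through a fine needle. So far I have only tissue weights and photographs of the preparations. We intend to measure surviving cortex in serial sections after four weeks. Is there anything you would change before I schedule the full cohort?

Your 0.25 mm setting puts most of each cube close to a cut face. If injury extends an assumed 0.05 mm inward, the intact share is (1 − 0.1/0.25)³, or about a fifth.

Small cubes do admit oxygen readily, but thyroid offers a warning. In mouse spleen it regains perfusion within about two days, and it survives at 0.5–0.7 mm while tending to disappear at 0.2 mm. The working choice there is the biggest safe piece, around 0.7 mm, which deforms through a slightly narrower 20G bore.

That experience is not uniform across labs, and adrenal cortex may behave differently, so test it first:

1. Prepare 0.25, 0.5, and 0.7 mm cubes. Going higher risks bleeding from the thin spleen.
2. Give separate recipients equal masses, using 20G throughout if safe, so that gauge does not vary with size.
3. Record bleeding, then examine sections every 50–75 µm at four weeks for living cortex and central necrosis.

Schedule the cohort with whichever safely delivered size preserves the most cortex.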